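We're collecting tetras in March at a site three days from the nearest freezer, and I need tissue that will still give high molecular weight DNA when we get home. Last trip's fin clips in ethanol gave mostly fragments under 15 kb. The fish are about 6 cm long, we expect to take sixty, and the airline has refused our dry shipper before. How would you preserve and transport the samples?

I'd take blood, since fish red cells are nucleated and preserve quickly. Immediately after euthanasia, collect a few microlitres from the cut tail with an EDTA-rinsed tip and disperse it in 0.5 mL of Longmire's buffer, which keeps at ambient temperature and is nonflammable.

As backup, put 20 to 30 mg of fin and thinly sliced muscle into 1.5 mL of DESS (20% DMSO, 0.25 M EDTA, saturated salt, pH 8). Keep everything shaded, wrapped in wet cloth, and refrigerate when possible. Fly with screw-cap tubes, double-bagged with absorbent, plus permits and safety sheets.

For reference-quality DNA, bring a few fish out alive if permitted, freeze them in town and use a dry ice courier.

Before March, hold pet-shop tetra samples in both buffers at 30 °C for a week, then extract gently and compare fragment sizes.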